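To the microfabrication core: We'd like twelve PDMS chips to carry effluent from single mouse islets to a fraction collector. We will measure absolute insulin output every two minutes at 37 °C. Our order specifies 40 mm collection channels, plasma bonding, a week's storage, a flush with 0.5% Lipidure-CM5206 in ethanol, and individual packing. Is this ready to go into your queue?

Reply: Your order relies on a protective layer delivered in a liquid that scarcely enters the wall. Without penetration or a chemical bond, such layers are probably only loosely attached, and a treated part may behave like an untreated one. Here the liquid is ethanol, the wall is PDMS, and anything the wall captures comes out of a tiny insulin sample. You could underestimate secretion and attribute a blunted first peak to the islet.

We'd change that line before starting. Ethanol-applied Lipidure can give PDMS little or no protection against protein adsorption, whereas 0.5 wt% in one volume of ethanol to nine of chloroform does reduce it. Swelling probably admits the chains, which are caught when the rubber contracts. That blocking also withstands ethanol washing and heat sterilisation, so you could reuse the chips.

With your agreement, we'll coat the bonded chips in our fume hood, first checking a spare for delamination. We'll dry them until their dimensions recover and they stop losing weight, because leftover chloroform harms cells. Since the recipe rests on albumin data, please run an insulin standard at your expected concentration and measure its recovery before loading islets.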